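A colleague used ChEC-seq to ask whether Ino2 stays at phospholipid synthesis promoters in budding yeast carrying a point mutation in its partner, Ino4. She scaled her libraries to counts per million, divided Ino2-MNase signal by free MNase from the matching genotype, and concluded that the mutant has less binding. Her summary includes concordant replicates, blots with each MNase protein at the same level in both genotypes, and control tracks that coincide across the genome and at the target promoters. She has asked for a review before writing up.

Keep the normalization and report the reduction. Dividing by matched free MNase is appropriate for these data.

The question for a reviewer is whether the mutation moved the denominator. Some mutations change expression of the free enzyme or open the chromatin that it cuts, and the extra signal can survive depth scaling. The ratio then falls although the factor is still bound. Such data call for an internal reference, namely the accessible, unbound transcription end site of each gene in the same library. Here, however, the free enzyme is equally abundant and cuts alike in both genotypes, so the fall comes from the fusion signal. The fusion's level is also steady, which rules out a simple shortage of tagged protein.

For the final figure, she should complete the standard analysis in this order:

1. Define the phospholipid gene set from prior knowledge, so that membership does not depend on which genes changed.
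2. Add up cleavage over the 500 bp preceding each transcription start site, following the gene's orientation.
3. Retain the counts-per-million scaling and average the replicates.
4. Set aside promoters where sparse control coverage makes the ratio unreliable.
5. Take log2(Ino2-MNase/free MNase) within each genotype.
6. Subtract wild type from mutant. On this scale, a value of −1 means that enrichment has halved.
7. Plot both genotypes' scores for the gene set and compare them, for example with a Wilcoxon rank-sum test.

The blots and the control overlay belong in the write-up, because they let readers see that the two denominators are comparable. She should describe the result as lower Ino2 enrichment at these promoters, since cleavage ratios do not give absolute occupancy. If her argument comes to rest on one promoter, ChIP at that site would be a sensible confirmation. Nothing here requires a different reference or new sequencing.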